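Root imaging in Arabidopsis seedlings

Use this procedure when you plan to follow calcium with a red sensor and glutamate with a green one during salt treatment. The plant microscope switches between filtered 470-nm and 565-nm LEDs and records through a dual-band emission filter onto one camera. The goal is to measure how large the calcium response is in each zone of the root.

1. Mount a 450-nm longpass in the excitation path as an inexpensive precaution. The SOLIS-565C has a side peak around 425 nm that can pass a 560/14 filter, and similar LEDs may too. Any green fluorescence this excites would reach our camera and could shrink the calcium ΔF/F, though its practical importance is unsettled.

2. Grow green-only and wild-type seedlings together. Roots autofluoresce, so the blank should be a root of the same age.

3. Image both under each LED at experimental settings, because crosstalk depends on power and exposure.

4. For each zone, subtract the wild-type values. Multiply the remaining 565-nm signal by experimental green brightness divided by control green brightness, since lines differ in expression.

5. Compare this with the calcium sensor's signal. If it is negligible, analyze the red frames directly.

6. Otherwise, image the controls with and without the longpass. If the filter removes more than its normal transmission loss, violet light is leaking, so keep it mounted. If not, recheck the wild-type match and treat what persists as probable direct excitation.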